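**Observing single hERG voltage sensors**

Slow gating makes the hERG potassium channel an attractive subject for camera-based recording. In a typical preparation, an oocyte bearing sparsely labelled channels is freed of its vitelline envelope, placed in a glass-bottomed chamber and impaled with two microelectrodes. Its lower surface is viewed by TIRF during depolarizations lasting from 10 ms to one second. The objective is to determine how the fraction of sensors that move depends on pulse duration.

The lower membrane must rest on a saline-permeated polymer cushion within the evanescent field. Otherwise it seals to the glass and charges slowly, so short pulses never reach their nominal voltage there. Merely blocking adhesion with albumin leaves too narrow a conducting path. Polyethylenimine (molecular weight 750,000), despite being a polycation, supplies the separation. Treat cleaned glass with approximately 8.6 mg/mL in saline for 30 minutes, then rinse without drying. Because support for brief pulses is limited, confirm with di-8-ANEPPS that the lower surface settles well within the shortest pulse.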